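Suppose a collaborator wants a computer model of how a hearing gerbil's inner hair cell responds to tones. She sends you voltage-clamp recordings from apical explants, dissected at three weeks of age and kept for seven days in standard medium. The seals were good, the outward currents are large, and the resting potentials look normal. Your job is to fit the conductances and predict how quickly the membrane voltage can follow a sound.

A model fitted straight to those traces would respond too sluggishly, and it would probably contain a conductance that mature cells lack. These cells remain recordable for at least eight days, but they regress along the way. Ordinary medium has millimolar calcium, which closes most resting transducer channels and removes the depolarisation that maintains maturity. By about day 5, fast BK current is gone. That impressive outward current is the slow delayed rectifier. Meanwhile, immature I_K1 returns, reaching about 100 pA by day 8, and it can keep the resting potential looking reassuring.

So inspect the traces before you fit them. Read BK near −25 mV, 0.7–1 ms after a step from −84 mV, where fresh cells give nanoamperes. Then look for an activating inward rectifier during hyperpolarising steps from −64 mV.

Take your mature parameters from acute tissue. If culture is essential, request an endolymph-like 40 µM free calcium, using roughly 2.2 mM HEDTA and checking the result. That increases resting transducer current and preserves more BK. The evidence is thin, so verify how much against fresh cells.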